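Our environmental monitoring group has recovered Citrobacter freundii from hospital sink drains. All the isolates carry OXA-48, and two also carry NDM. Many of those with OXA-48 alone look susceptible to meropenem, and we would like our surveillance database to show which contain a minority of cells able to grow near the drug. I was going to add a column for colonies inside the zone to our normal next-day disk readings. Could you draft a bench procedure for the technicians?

Give the database two columns, one for 18–20 hours and one for 40 hours. With OXA-48-like producers, a surviving minority may have formed no visible colonies by the next day, so your normal reading could log positives as negatives. Have the technicians follow these steps.

1. Inoculate Mueller–Hinton agar with each isolate, and include a susceptible control in every batch. Place a 10 µg meropenem disk on each lawn, ideally with a second disk carrying 10 µg meropenem and 5 µg avibactam.
2. Incubate at 37 °C for 18–20 hours. Take photographs, count inner colonies and measure diameters. Only these diameters determine susceptibility categories. Log isolates with no zone as resistant and those with empty zones as undetermined.
3. Put the whole batch back until 40 hours have elapsed in total. Inspect each plate beside its photograph, looking for even a few small colonies.
4. Accept the batch only if the control zone is still empty, and otherwise repeat it. This is your check on drug decay during the longer incubation.
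5. Compare the two disks by colony presence, since avibactam may add only a millimetre or two to the zone. Colonies confined to the plain meropenem zone suggest reliance on an avibactam-sensitive enzyme. Skip this interpretation for the NDM carriers, because avibactam does not inhibit metallo-beta-lactamases.
6. Verify that inner colonies are C. freundii. Log a positive, with its time, if they appear at either reading. Log a screen-negative only after a clear 40-hour reading.

Keep carbapenemase status in its own field, and note that subpopulations below roughly one cell in 100,000 can go undetected.

The ideal duration has not been established for drain Citrobacter, and enzyme activity could let colonies grow by depleting meropenem locally. Check your first positives with population analysis profiling and paired minimum inhibitory concentrations for colony and parent. Do so without delay, as resistance may wane without the drug.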